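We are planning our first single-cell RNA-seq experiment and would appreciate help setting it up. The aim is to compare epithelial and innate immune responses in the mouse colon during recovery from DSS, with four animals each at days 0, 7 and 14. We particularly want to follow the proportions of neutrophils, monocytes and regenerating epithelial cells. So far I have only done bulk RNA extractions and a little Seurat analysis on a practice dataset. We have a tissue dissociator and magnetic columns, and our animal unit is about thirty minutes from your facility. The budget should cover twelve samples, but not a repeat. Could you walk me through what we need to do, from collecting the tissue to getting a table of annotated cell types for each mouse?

I'd use fixed-cell, probe-based 10x Flex, because fixing in your own lab protects fragile neutrophils and lets us process all twelve samples together. Fresh 3' capture is better if you need transcripts outside the probe set, but requires prompt loading. Avoid freezing unfixed cells, which loses neutrophils.

First, rehearse on one healthy and one DSS mouse, checking by flow for over 80% viability and neutrophil recovery. Stagger DSS starts so each collection day includes every time point.

Take the same colon segment each time, saving a strip for histology. Release epithelium with 5 mM EDTA for about 20 minutes, then dissociate it briefly with TrypLE. Digest the remainder with your dissociator's lamina propria kit. Filter at 40 µm, keep cells cold with RNase inhibitor, and use magnetic dead-cell removal only if viability is poor. Mix the fractions 1:1, fix immediately following the kit protocol, and bring them over cold. Mixing distorts proportions, so report them within each compartment and run flow with counting beads beforehand (EpCAM, CD45, CD11b, Ly6G, Ly6C).

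Target 8,000 cells per mouse at 15,000 to 20,000 reads each. After Cell Ranger, inspect unfiltered counts in Seurat and keep cells down to 100 to 200 genes, since defaults can discard neutrophils. Remove doublets, cluster, and annotate neutrophils (S100a8, Csf3r and Cxcr2, without Epcam), monocytes (Ccr2, Ly6c2) and regenerating epithelium (Epcam, Ly6a, Clu). Distal colonocytes also express Ly6g, so don't assume cells with both Ly6g and Epcam are neutrophils or doublets. Tabulate cell type by mouse, and compare with propeller, treating mice as replicates.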